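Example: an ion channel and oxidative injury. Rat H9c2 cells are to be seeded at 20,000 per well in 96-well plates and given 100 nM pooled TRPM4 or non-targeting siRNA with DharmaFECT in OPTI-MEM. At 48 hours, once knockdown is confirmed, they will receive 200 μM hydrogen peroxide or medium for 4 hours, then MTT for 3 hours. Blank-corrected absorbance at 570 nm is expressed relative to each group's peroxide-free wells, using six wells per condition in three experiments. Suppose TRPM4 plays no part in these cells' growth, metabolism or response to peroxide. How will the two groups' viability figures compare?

Your final number begins with the cells left after transfection. DharmaFECT and 100 nM siRNA could kill some or induce stress defences that alter peroxide sensitivity. However, both groups receive the same reagent and RNA load, and each is divided by its own peroxide-free wells. Cell loss beforehand therefore cancels, while any shared change in sensitivity moves both figures together. A gap would need a sequence-specific off-target effect large enough to alter the peroxide response. That is possible at 100 nM, but pooling dilutes each sequence's contribution, and nothing here makes it the likely outcome.

Next, the peroxide is consumed by cells and by any pyruvate in the medium, so the effective dose depends on density and medium composition. Because TRPM4 does not affect growth or metabolism here, both groups should clear it alike.

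Surviving cells then reduce MTT to formazan, which is dissolved and read. Detached cells and some crystals can be lost at aspiration, and confluent wells may give a less than proportional signal. These effects could shift the apparent percentage injury, but they should act equally in both groups. Blank subtraction removes the medium's contribution before you take the ratio.

You should therefore see essentially the same viability in the TRPM4 and non-targeting groups. Both peroxide-free values will be 100% by definition, and both peroxide-treated values should fall by a similar amount, differing only by experimental scatter.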